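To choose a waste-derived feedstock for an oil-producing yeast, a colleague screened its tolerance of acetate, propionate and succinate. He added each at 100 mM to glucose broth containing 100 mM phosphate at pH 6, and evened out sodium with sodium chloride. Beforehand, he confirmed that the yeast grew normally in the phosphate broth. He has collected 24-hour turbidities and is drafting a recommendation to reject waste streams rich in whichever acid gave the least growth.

The recommendation should wait, because the screen shows only how the acids behave alongside strong phosphate and extra salt. A buffer with no effect of its own can make an acid much more inhibitory, even one that would otherwise help growth. His preliminary check could not detect that. The evidence is slim and bacterial, so whether this yeast responds similarly needs a direct test.

1. Most importantly, vary the buffer. Combine each acid, and a control lacking acid, with 0, 10, 50 and 100 mM phosphate. Use three independent cultures and cell-free blanks. Switching to MES would require the same series.

2. Bring each complete medium to pH 6. Measure pH once it is sterile and equilibrated with the incubation atmosphere, and again at harvest.

3. Work out ionic strength as I = ½Σcz², summing molar concentration times squared charge over all ions, including counterions and titrant. Find the charged fractions from base/acid = 10^(pH − pKa). At 100 mM, sodium acetate or propionate contributes roughly 0.10 M, succinate 0.25 M and phosphate 0.13 M. Matching sodium did not equalize this possible cause.

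4. Stop adding salt across the treatments, since it may worsen inhibition. Set up separate sodium chloride controls at each acid's ionic strength. If an interaction appears, also try that acid with sodium chloride replacing phosphate at equal ionic strength. Similar inhibition would point toward a general ionic or osmotic effect.

5. Express each blank-corrected reading relative to the acid-free culture with the same phosphate. Fit turbidity against acid, phosphate and their interaction. Model ionic strength separately, because those factors largely fix it.

6. Rank the acids in the weakest buffer that keeps pH within 0.2–0.3 units, and check neighboring levels. Counter drift with less glucose, earlier readings or automatic titration before adding buffer. If effects vary with phosphate, report every level with its final pH, as drift could be responsible.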